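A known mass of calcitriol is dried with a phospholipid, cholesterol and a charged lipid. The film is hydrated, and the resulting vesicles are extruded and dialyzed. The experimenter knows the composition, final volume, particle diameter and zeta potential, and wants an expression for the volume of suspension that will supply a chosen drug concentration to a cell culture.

The final suspension is produced by two steps that can remove drug not held in vesicles. Of an input of m µg, only a fraction f therefore reaches the final V mL. Calcitriol weighs about 417 g/mol, so each microgram is 2.4 nmol, and the concentration is C = 2.4mf/V in µM. A culture of final volume v at target concentration T needs a stock volume of Tv/C.

Setting f to one because the drug is lipophilic introduces the dominant error. In cholesterol-containing DSPC, f is near 0.02, whether the vesicles are anionic or cationic. In unsaturated DOPC it is near 0.6. Diameter and zeta potential are similar in both cases and cannot supply f.

Since the required volume varies as 1/f, DOPC delivers the same dose with about thirtyfold less suspension. Use it unless rigidity is required.

These values are provisional outside the usual loading of about 50 µg per mg of lipid, and deserve checking even there. Using reversed-phase chromatography, obtain f as concentration × volume after dialysis divided by concentration × volume before extrusion, and dose from measured C.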